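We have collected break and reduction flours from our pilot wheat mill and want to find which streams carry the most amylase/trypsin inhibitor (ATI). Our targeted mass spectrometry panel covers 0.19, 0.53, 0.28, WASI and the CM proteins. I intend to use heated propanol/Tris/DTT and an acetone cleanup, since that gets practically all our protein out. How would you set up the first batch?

I would switch to a gentler extraction, which should recover more ATI. Give 50 mg of each stream two half-hour, room-temperature extractions in 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8). Combine and vacuum-dry them for digestion, skipping acetone.

Your proposed route can capture the bulk protein yet fall short on 0.19, 0.53 and WASI, without boosting the CM proteins. Streams rich in those three could therefore rank too low. Not every laboratory sees this, so include replicates of two contrasting streams prepared each way and compare individual inhibitors.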